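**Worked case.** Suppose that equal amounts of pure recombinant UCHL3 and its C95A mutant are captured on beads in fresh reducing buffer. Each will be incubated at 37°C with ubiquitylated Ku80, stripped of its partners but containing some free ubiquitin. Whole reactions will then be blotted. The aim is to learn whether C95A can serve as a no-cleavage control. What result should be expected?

Oxidation of the wild type's catalytic cysteine is the familiar concern, but the fresh reducing buffer covers that.

More interesting is the reliance on a disabled enzyme to behave in a standard way. When an expected behaviour becomes a condition for accepting candidates, true cases that depart from it are rejected. Substrate searches that demand stronger binding to the mutant suffer in just this way, since C95A loses Ku80, probably through plugging by free ubiquitin.

Plugging may well occur in these tubes too. To mislead, however, it needs a decision that rests on binding, and here whole reactions are scored only for cleavage. A mutant that holds Ku80 without cutting and one that never holds it leave the same conjugates on the blot.

Expect ubiquitylated Ku80 to diminish with wild type and persist with C95A. Run the assay as planned, and accept the mutant as a no-cleavage control if the conjugates remain at their starting level.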